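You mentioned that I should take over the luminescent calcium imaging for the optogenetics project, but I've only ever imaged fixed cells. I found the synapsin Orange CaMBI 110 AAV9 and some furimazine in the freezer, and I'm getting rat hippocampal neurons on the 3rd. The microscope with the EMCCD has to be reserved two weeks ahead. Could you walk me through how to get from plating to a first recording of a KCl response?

Plan to transduce at 9 days in vitro and record four days later. If you plate on the 3rd, book the microscope now for the 16th, with the 19th as a backup, plus an earlier hour to learn it. These are starting conditions, so treat the first batch as a pilot.

Coat eight 35 mm glass-bottom dishes with poly-D-lysine the day before, and rinse well. Plate about 60,000 neurons on each glass insert, let them attach, then fill to 2 mL with Neurobasal, B-27 and GlutaMAX. Replace half the medium twice weekly.

Check the virus titer and your local AAV handling rules. Give pairs of dishes 10,000, 30,000 or 100,000 genomes per cell, leaving two untransduced. Transduce one of each pair on the 12th and its backup on the 15th. From three days after transduction, check orange fluorescence daily at 40×, using blue excitation and emission around 590 nm. Record while the cytoplasmic signal is smooth, since overexpressed CaMBI forms bright puncta, and those cells give little luminescence and do not respond. At very high doses this can be widespread by day 5, though your lower doses may allow longer. Faint, smooth dishes can wait for the second booking, but punctate ones call for earlier imaging or less virus.

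On the day, warm some HEPES-buffered Tyrode's containing glucose and 2 mM calcium. Also prepare a version with 100 mM KCl replacing equimolar NaCl. Put the cells in 1 mL of normal buffer and focus in transmitted light with a high-NA 40× objective. Save a fluorescence image so you can exclude punctate cells. Select an empty filter position, send all light to the camera, and turn off lamps, room lights and infrared autofocus. With the camera fully cooled, start at EM gain 300, 4 × 4 binning and 1 second exposures.

Add freshly diluted furimazine to both solutions at about 10 to 20 µM, or 1:200 for Nano-Glo stock. Record a minute of baseline, gently add 1 mL of the KCl solution, and continue for three minutes. Cell bodies should brighten within seconds. Subtract background, divide each trace by its baseline, and compare with a buffer-only addition.

If you see nothing, try 10 second exposures, then check the dish in a luminometer, where strong counts point to the optics. Practice the addition on a spare dish first, because one bump can lose your focus.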